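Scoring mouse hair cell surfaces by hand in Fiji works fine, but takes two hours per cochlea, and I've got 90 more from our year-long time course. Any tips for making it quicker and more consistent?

I'd let Cellpose draw the outlines and just correct them in Fiji. Fine-tune it on your existing tracings, including young and old ears because surfaces can change with age, and check it against five other hand-scored cochleae. If you assign categories instead, a macro that presents each cell and records one keystroke is simpler.

Sampling less may save even more time. About 15 to 20 cells of each type at fixed positions, say 8, 16 and 32 kHz, usually gives a good mean per mouse, though rare defects need more.

Blind and shuffle the files so scoring drift can't mimic ageing, and rescore 10% to check consistency. Keep control images from each age beside you, since in FVB/NJ mice, normal inner hair cell surfaces can enlarge and form a small knob by about four months, mimicking damage. Save the ROIs so new measurements never require retracing.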